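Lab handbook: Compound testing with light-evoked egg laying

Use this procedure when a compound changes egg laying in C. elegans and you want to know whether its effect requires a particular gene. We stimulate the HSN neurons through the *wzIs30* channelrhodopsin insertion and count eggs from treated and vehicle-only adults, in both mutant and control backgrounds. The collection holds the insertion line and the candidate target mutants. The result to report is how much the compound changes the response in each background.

1. **Prepare four parental strains.** Build and genotype the mutant and control, each with homozygous *wzIs30* and without it. Keep *lite-1(ce314)* in all four to remove blue-light avoidance, along with *lin-15(n765ts)*, which the insertion rescues.

2. **Breed heterozygotes for testing.** Within each background, mate transgenic males to nontransgenic hermaphrodites. This step matters most. Some homozygotes develop defective HSNs, whereas heterozygotes generally have normal neurons and a ready light response. Vehicle and wild-type controls cannot be trusted to cancel the damage, because the mutant may suffer more of it. A worm with defective HSNs might fail to respond to a compound even though the mutated gene is not its target.

3. **Select fluorescent late L4 hermaphrodites.** YFP is inherited from the father, so it distinguishes cross progeny from self progeny. Do not substitute homozygotes screened for bloating, which biases the sample if the mutation causes egg retention.

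4. **Feed all-trans retinal for 24 hours.** Keep parallel groups without retinal to reveal laying unrelated to channelrhodopsin. Apply compound or vehicle on the same schedule in both backgrounds.

5. **Give 60 seconds of blue light.** Score about 20 animals per group for egg number, latency and failure to respond, since a mean can hide silent animals. Compare the compound's effect between backgrounds.

6. **Inspect every genotype by YFP, including rescue lines.** Check HSN cell bodies, processes and vulval synapses. Persistent abnormalities mean that a weak response cannot be assigned to signaling alone.

7. **Consider redundancy.** If the gene encodes a possible co-transmitter, breed *tph-1* single and double mutants in the same way, because serotonin can mask its contribution.

8. **Cross anew for each experiment.** Selfing restores homozygotes.

The frequency, mechanism and effect on counts of this damage have not been measured. Other insertions may be harmless, so compare neuronal morphology and baseline egg retention at one and two copies before deciding how to use them.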